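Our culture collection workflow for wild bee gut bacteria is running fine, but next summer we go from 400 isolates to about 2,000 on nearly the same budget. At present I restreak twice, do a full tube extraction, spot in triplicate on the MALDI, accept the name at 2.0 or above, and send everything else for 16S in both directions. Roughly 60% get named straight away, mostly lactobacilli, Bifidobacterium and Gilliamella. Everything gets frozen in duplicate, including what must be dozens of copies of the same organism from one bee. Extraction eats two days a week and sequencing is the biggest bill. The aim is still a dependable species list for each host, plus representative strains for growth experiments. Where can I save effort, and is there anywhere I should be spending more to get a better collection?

Your biggest saving is to group isolates by their MALDI spectra early, then spend your effort on representatives. I'd put the money saved into genomes and an in-house spectral library.

1. Replace routine extraction with a smear, 1 µL of 70% formic acid, drying, then 1 µL of matrix. Use two spots and extract only those with poor spectra. Compare both methods on about 50 varied isolates before summer.

2. Run MALDI after the first restreak, and freeze one copy of everything in 96-well glycerol plates. Save the second restreak and duplicate vials for keepers.

3. Cluster all spectra, named or not, using the instrument software or IDBac. Set the cutoff using replicates of known isolates. Keep one or two per cluster per bee, since matching spectra can hide different strains.

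4. Sequence two or three representatives per unknown cluster, in one direction. Add the reverse read for ambiguous or potentially new species.

5. Build library entries from your existing sequenced isolates, using full extractions and about 20 good spectra each. Commercial libraries cover bee bacteria poorly, so this should shrink the unnamed 40%. It's the job I'd start first.

6. Buy draft genomes for your experimental strains and main library references, including some that MALDI names confidently. Both MALDI and 16S can merge close species of Gilliamella, Bifidobacterium and lactobacilli. A species missing from the library can share enough peaks with a close relative to score 2.0 or above under its name. This varies between labs and may not affect yours, so check one isolate per named cluster by genome or, more cheaply, a housekeeping gene such as groEL. Until then, list the genus and note the presumptive species. About 95 to 96% average nucleotide identity to a type strain supports a name.

7. Favour more bees and culture conditions over more colonies per plate, including both anaerobic and 5% CO2 incubation. Species accumulation curves will show which hosts need more sampling, and 16S amplicon profiles from a few guts per host will show what culture misses.

If money gets tight, cut colonies per bee first. Keep the duplicate vials in separate freezers, and check that representatives revive before discarding anything.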